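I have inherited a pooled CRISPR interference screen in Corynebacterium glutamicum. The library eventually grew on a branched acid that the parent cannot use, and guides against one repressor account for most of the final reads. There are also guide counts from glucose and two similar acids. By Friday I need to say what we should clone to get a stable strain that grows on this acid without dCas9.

Above all, I should order a double deletion together with both singles. Where almost nothing grows, feeble growth can win most of the reads, so my leader may leave part of the pathway repressed. Its partner should be a modestly enriched regulator that scores strongly on the similar acids, stays flat on glucose, and borders genes for complementary steps. That deletion might do nothing alone, so the double cannot wait on it. Evidence for such pairing is thin, so I will grow all three beside the parent and keep a single if it matches the double.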